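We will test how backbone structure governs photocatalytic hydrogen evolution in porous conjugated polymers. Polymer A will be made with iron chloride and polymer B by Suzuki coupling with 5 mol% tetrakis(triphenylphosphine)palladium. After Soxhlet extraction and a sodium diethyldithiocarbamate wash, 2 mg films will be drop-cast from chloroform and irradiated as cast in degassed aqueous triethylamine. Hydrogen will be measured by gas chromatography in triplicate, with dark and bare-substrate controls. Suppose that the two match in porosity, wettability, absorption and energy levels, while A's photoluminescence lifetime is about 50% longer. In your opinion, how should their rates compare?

B will probably be faster despite A's longer lifetime, but the comparison will not isolate backbone structure.

With no co-catalyst added, hydrogen formation in such polymers usually depends on residual metal. Suzuki coupling leaves palladium particles trapped in B. Soxhlet extraction and dithiocarbamate rarely remove them all, and even tens of parts per million can matter. A has had no palladium, and iron residues are a poor substitute. B's shorter lifetime could even reflect electron transfer to palladium, and neither control addresses this difference.

Measure both metals by ICP-MS, then compare the polymers across matched palladium or platinum loadings, up to saturation, before crediting any difference to the backbone.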